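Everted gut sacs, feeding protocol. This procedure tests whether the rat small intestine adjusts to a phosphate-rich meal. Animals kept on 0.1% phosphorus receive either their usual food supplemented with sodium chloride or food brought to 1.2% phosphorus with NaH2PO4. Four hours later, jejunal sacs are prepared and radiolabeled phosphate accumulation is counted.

1. Replace NaH2PO4 alone with a blend, initially about 60% dibasic and 40% monobasic by moles. Dihydrogen phosphate acidifies food, which sodium chloride does not mimic.
2. Measure all diets in identical water slurries and adjust to pH 7.2, because ingredients shift the pH. Balance cations too.
3. Before crediting increased accumulation to phosphate, run low-phosphate, acidic high-phosphate and pH-matched high-phosphate groups together. Rises reported with acidic food were not reproduced with matched food, but the evidence is thin and laboratories disagree, so check in your own sacs.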